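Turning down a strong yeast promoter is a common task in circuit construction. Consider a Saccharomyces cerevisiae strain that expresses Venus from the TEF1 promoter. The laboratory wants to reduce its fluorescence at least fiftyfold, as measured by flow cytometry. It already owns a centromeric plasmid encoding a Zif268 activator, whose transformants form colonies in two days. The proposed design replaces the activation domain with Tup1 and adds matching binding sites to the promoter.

The most important decision is to replace Zif268 as well. Although yeast tolerates it in an activator, fusing it to Tup1 or the Sin3 C-terminus can prevent pickable colonies, even at moderate expression from a centromeric plasmid. Its nine-base site is expected by chance dozens of times in the genome, and silencing one essential gene could stall growth. With TetR, whose operator spans 19 bases, the same domains repress and permit normal colonies.

Join TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Express the fusion from the HAC1 promoter and insert four tet operators into the TEF1 promoter. Confirm growth in the final strain background, then measure Venus against the modified promoter without repressor. Expect roughly hundredfold repression, with a small brighter population that may reflect plasmid loss. Check that 50 µM tetracycline restores expression throughout the population.

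The growth evidence is limited, and off-target silencing is inferred. Longer zinc-finger arrays and other hosts may behave differently. If a zinc finger is required, build the TetR version alongside it and compare colonies before scheduling measurements.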